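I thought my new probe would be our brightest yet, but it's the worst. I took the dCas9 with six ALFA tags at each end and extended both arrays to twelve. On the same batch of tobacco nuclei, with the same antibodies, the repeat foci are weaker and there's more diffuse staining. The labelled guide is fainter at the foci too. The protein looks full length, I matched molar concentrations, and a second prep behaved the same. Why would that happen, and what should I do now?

The longer arrays have probably impaired the dCas9 itself. With two antibody layers, extra ALFA tags brighten it up to about twelve in total, but twenty-four give weaker labelling and more background. A fainter guide suggests less complex at the repeats, which antibody crowding or dye quenching alone would not readily explain. The mechanism is uncertain, but the long tails may hinder guide loading or DNA binding, or make the protein sticky and poor at entering chromatin.

Go back to six tags per end. Three per end roughly halves the signal, and short linkers between tags add no brightness. To find the cause, compare both proteins on nuclei using labelled guide without antibodies. If the foci recover, the antibodies are disrupting the complex, so postfix before adding them. If they stay weak, run a gel shift with target DNA. Poor shifting implicates loading or binding, material in the well suggests aggregation, and normal shifting points to nuclear access or sticking.

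For more brightness, pool additional guides against the repeat or add tyramide amplification.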